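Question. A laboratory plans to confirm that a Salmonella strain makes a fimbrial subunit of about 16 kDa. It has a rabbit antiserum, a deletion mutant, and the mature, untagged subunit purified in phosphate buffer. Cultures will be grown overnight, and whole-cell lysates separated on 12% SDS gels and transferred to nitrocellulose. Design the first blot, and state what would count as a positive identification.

Model answer. The reference is an isolated substance, whereas the unknown enters the gel with everything else in the cell. Movement through a separating medium can depend on what accompanies a molecule, so a difference between two mixtures can be mistaken for a difference between the molecules sought.

Here the accompanying material is lysate. E. coli lysate makes the small fimbrial subunit CfaB run above the identical purified protein. That evidence covers one protein in one gel system, and the responsible component is unknown, so in Salmonella it is only a suspicion. If it applies, insisting on alignment with the pure subunit would reject a strain that makes the right product.

The positional reference should therefore be purified subunit in lysate. Grow the mutant and test strain alike, and match cell equivalents per lane. Before adding sample buffer, mix the subunit into part of the mutant lysate, aiming for the test band's intensity. Load pure subunit, spiked mutant, test lysate and unspiked mutant side by side.

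The first two lanes reveal any shift, and repeat runs set the tolerance. Identification is positive when the test band is absent from the unspiked mutant and level with the spiked standard, even if both lie above the pure protein.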